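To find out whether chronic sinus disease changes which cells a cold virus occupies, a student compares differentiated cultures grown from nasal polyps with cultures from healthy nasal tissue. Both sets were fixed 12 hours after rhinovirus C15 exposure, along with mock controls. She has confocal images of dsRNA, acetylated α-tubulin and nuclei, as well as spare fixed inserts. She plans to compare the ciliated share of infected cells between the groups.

Most people would begin by counting infected cells with apical tufts.

**1. Why could that distort the comparison?**

Infection can disperse apical tubulin by 12 hours while ciliated cells keep the transcription factor FOXJ1. Those cells would be labeled non-ciliated. If polyp cultures lost tufts more readily, a difference in damage would look like a difference in the cell types infected.

**2. How should she score the cells?**

She should stain the spares with FOXJ1 added, set thresholds on each donor's mock, and match dsRNA to nuclei in full-depth stacks. FOXJ1-positive cells count as ciliated, with tubulin logged separately as apical, dispersed or absent. Clearly tufted FOXJ1-negative cells count too, but are flagged. For each donor, she divides ciliated infected cells by all scorable infected cells.

**3. Can she assume this works in polyp cultures?**

No, because evidence is thin and results vary across labs. She should check whether FOXJ1-positive cells lack tufts more often when infected than among uninfected neighbors or mocks, which favors damage over immaturity. Many flagged cells would suggest that FOXJ1 is unstable.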